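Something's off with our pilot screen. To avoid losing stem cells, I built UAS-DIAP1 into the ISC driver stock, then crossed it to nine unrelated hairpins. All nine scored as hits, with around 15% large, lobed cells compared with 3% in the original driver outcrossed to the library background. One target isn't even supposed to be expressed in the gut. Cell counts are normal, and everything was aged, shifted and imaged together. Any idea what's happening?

My bet is DIAP1 itself, since all nine crosses carry it and your control doesn't. DIAP1 alone can enlarge ISCs without changing their number, and larger ISCs tend to be more lobed. Why it enlarges them is unclear, so check by running these alongside your original control:

1. Cross the DIAP1 driver to the library background. Around 15% implicates the new stock.
2. Cross the original driver to the parental UAS-DIAP1 line. Large, lobed cells implicate the transgene, while normal cells suggest something picked up during stock building, so rebuild.
3. Cross the DIAP1 driver to a neutral hairpin from the same library. Lobing only here suggests a shared landing site or general hairpin effect, so use another collection.

Hold off calling hits until you've rescored against DIAP1 plus the neutral hairpin. Compare area first, counting only enlargement beyond that baseline. Then compare shape between cells of similar area, with guts as replicates, so that enlargement doesn't pass for a separate shape defect. If the baseline is too high, screen with the original driver and reserve DIAP1 for hairpins that lose cells.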